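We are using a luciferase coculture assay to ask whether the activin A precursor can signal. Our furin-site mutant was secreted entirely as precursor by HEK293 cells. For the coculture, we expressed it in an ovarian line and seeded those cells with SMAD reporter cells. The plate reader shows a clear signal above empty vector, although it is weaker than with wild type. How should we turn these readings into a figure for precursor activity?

First find out what the coculture medium contains. Dividing mutant luminescence by wild-type luminescence assumes that the mutant stays intact, but your ovarian and reporter cells may have proteases that HEK293 cells lack. A little mature activin could explain the signal. GDF15 R193A shows the danger, since it resists processing in SW480 yet yields mature-sized protein in Caco-2, possibly through a second convertase motif. Whether your mutant does likewise needs checking.

Scan the whole precursor, including the mature domain, for two arginines separated by two residues, and choose an antibody that would recognize the predicted products. Run reducing blots of coculture medium for empty vector, wild type and mutant, with HEK293 medium alongside. Lysates can hide cleavage. Calculate mature signal divided by mature plus precursor signal, and compare mutant with wild type within each culture.

If mature protein persists, try convertase and metalloproteinase inhibitors separately, then change the host or test a double mutant that is still secreted. Assign luminescence to the precursor only once mature protein is negligible.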